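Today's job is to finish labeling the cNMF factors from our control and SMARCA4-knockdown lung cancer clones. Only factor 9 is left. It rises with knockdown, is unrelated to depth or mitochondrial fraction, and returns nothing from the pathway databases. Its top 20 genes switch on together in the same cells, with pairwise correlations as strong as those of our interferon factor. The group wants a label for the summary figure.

I should label factor 9 as an unannotated expression program and name it after its leading genes. An empty enrichment result after a chromatin perturbation would make me consider a variability axis if the genes were also weakly coexpressed, because NMF can pool cells that each derepress something different. That would call for testing similarity and clone dispersion against shuffled data. Here the genes rise together as tightly as interferon genes do, so the cells share a signature that the databases simply lack. I will plot its usage by clone alongside the others.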